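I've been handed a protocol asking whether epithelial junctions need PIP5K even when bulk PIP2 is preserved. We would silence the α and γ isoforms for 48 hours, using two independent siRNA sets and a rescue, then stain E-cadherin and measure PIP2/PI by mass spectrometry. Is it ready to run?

Off-target silencing is the usual objection, but the second set and the rescue cover that.

My concern is that "preserved" rests on a divisor from the perturbed cells. When a divisor doesn't track input as assumed, its behaviour enters the result. RNA sequencing suffers this way when scaling by total reads creates correlations between genes that don't follow the total.

Our divisor is PI, which this knockdown can lower in viable cells, at least in one line. A flat ratio could hide PIP2 loss, and we'd wrongly infer compensation and dismiss depletion as the cause of damaged junctions.

I'll add a first step: compare PI over its internal standard in identically seeded, counted cultures. If it shifts, I'll try protein as the denominator. If that is too noisy, I'll record PIP2 as undetermined and move to a 30-minute pan-PIP5K inhibitor series, checking PI there too.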